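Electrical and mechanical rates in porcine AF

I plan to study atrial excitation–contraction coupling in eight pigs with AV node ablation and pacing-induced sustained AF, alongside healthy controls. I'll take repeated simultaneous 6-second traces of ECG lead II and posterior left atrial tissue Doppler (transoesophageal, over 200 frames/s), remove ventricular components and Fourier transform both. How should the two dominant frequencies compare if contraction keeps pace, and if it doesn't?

Let's follow a posterior left atrial myocyte. It is excited roughly every 120 to 170 ms, or at 6 to 8 Hz, and each time it must release calcium, shorten and recover. If it manages that, the wall twitches at the electrical rate, however weakly. If calcium release alternates or twitches fuse, slower motion dominates. Anaesthesia may shift its rate, but it is still fibrillating when we record both signals together.

Does lead II represent what our cell experiences? It pools both atria, so regional differences could separate the peaks. However, the posterior left atrium usually fibrillates at least as fast as the rest. Lead II would tend to underestimate our cell's rate, hiding a small mechanical deficit more readily than inventing one.

Our cell is also tugged by the ventricles, but AV block makes that motion independent of atrial activity and easier to remove. Sampling at 200 frames/s is ample, and six seconds resolves about 0.17 Hz.

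So if contraction keeps pace, we expect closely matching frequencies, as in the controls, with the mechanical one perhaps slightly higher. If it doesn't, we expect the mechanical frequency to be consistently lower, reaching about half for 2:1 responses. Gaps of only a few tenths of a hertz would need a local electrogram to interpret.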